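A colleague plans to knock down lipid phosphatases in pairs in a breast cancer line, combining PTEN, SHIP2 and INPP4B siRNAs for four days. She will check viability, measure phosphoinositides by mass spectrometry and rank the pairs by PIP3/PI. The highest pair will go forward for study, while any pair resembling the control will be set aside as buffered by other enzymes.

A ratio to PI rises whenever PI per cell falls, even if the numerator never moves. Losing 20% of PI makes unchanged PIP3 look 25% higher, which could reorder this ranking. Combined PIP5Kα/γ knockdown lowers measured PI in MCF10A cells without significantly affecting viability. If that reflects depletion within cells, the ratios are inflated, whereas if cell numbers alone fall, they are sound. Phosphatase pairs might shift PI too, so each needs checking.

She should run at least three matched experiments, correct PI using only its internal standard, and calculate a confidence interval for each pair relative to control. The interval must exclude shifts that would change that pair's rank or its description as buffered.

For pairs that fail, she can try total protein, provided it proves precise enough to separate them. Otherwise, brief inhibition is an option where suitable compounds exist, with a second compound and a fresh PI check.

I recommend ranking only pairs with a validated denominator and listing the rest as undetermined.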